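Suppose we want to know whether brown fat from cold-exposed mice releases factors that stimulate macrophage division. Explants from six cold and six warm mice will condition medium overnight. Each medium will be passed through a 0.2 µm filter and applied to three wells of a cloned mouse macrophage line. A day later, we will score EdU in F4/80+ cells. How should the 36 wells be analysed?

A single marker decides which cells count, and that can mislead whenever another cell type carries it and contributes its own behaviour. Within cold brown fat itself, monocyte-derived dendritic cells carry F4/80 and probably supply much of the apparent macrophage proliferation.

That error requires a second population in the sample. These wells contain one cloned line, and the filter keeps out cells from the explants. Any EdU in the gate therefore belongs to the macrophage line.

Keep the F4/80 gate as planned. Calculate the labelled percentage in each well, and average the three wells that share a medium. The donor mouse is the independent unit, so compare six cold values with six warm ones, reporting the difference and its confidence interval.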